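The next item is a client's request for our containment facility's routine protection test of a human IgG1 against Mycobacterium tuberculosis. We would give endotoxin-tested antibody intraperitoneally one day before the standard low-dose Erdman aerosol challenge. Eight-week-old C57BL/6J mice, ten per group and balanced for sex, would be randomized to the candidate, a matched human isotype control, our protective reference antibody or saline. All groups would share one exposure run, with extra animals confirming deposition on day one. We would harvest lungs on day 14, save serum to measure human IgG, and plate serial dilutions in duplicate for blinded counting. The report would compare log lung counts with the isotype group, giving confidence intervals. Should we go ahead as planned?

We need the antibody to be in the animals, and able to act, when the bacteria arrive. IgG passes from the peritoneum into blood within hours, so dosing a day ahead is adequate. Only a fraction will reach the airway lining, but that limitation belongs to any systemic antibody treatment. Human IgG1 is recycled by mouse FcRn and engages mouse Fc receptors, so we can reasonably expect useful exposure over two weeks. The mice could make antibodies against it and clear it faster in the second week, though the saved serum should expose any substantial loss.

Could antibody remaining in the lung lower counts after harvest? It might clump bacilli in the homogenate so that several yield one colony. However, what remains of a single dose after fifteen days is diluted during homogenization, which also disperses clumps, and a directly growth-inhibiting effect on agar is improbable. We judge that risk too small to justify altering a routine method. Bacteria might instead be diverted to lymph nodes or spleen, but dissemination is only beginning around day 14 and is unlikely to account for a sizeable lung reduction.

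Endotoxin testing and the isotype group address nonspecific stimulation. The shared exposure, randomization and day-one counts cover uneven or failed delivery. Ten mice per group could miss a small effect, which the confidence intervals will make plain, while the reference antibody tells us whether this run could detect protection at all. Day 14 largely precedes the T-cell response in the lung, so the result will speak to early bacterial control and leave durability open.

We should go ahead as planned. None of these risks warrants more animals or procedures, and the comparison with the isotype group answers the client's question.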